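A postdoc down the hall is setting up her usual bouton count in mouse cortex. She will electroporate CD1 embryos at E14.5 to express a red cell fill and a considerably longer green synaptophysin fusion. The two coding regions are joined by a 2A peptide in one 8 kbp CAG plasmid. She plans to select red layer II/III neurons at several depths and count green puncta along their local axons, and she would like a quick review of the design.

The design is sound, and she can use red fluorescence to choose her cells.

Two labels become a sampling problem in embryonic mouse cortex when they arrive on separate plasmids of different sizes. The larger plasmid then labels superficial neurons, while the smaller labels deeper ones as well, even with the same promoter and equal molarity. In a bouton count, that would make some deeper neurons appear to lack puncta simply because they did not express the marker.

Her two coding regions are on one molecule and are translated from one transcript. Wherever that DNA travels, and however efficiently it enters a cell or is transcribed, the same applies to both labels. The greater length of the green fusion does not create a second plasmid population that could segregate from the first.

She should inject the existing construct into the lateral ventricle, electroporate with her usual settings, and report green puncta per unit length of red axon at each soma depth, as planned.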